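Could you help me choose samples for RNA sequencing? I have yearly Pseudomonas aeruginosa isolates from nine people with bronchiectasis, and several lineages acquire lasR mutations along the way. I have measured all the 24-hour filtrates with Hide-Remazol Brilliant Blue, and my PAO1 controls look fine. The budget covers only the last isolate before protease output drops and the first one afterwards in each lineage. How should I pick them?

Hide readings can stay high in clinical lasR mutants whose casein and elastin activities have largely gone, even when PAO1 controls behave. You could therefore date a drop too late or miss it, and sequence the wrong pair. Locate the transitions again before spending the budget.

1. Equalise replicate filtrates by harvest OD600. Include sterile medium, heated filtrate, and parent and mutant controls, ideally with clinical backgrounds.
2. Load 30 µL onto 6 mm disks on skim milk agar. After 16 hours at 37°C, subtract 6 mm from each clearing diameter.
3. Shake 100 µL with 10 mg Elastin-Congo Red and 900 µL of 100 mM Tris, 1 mM CaCl₂, pH 7.5, for 6–18 hours at 37°C. Spin and read A495 against the blank.
4. Calibrate both assays with diluted wild-type filtrate. With genotypes hidden, draw each cutoff between the proficient and deficient controls.
5. Select the last isolate retaining both activities and the first low in both, regardless of hide values.

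Rerun borderline or split isolates before choosing. Keep confirmed mismatches with lasR, since alleles and regulons differ.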